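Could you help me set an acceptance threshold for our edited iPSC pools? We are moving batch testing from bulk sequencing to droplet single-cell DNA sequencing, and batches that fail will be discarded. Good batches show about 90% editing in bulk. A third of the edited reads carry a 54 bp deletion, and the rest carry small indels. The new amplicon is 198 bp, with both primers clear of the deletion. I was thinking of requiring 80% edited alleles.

Hold off on 80%, because it could reject good batches. Short droplet amplicons can undercount deletions above about 40 bp even when both primers can bind. Yours leaves 144 bp, under the roughly 170 bp where recovery becomes doubtful.

Expect good batches to read near their small-indel frequency, 0.90 × (1 − 1/3) = 60%. That is a planning figure with slim support, so keep accepting batches by bulk sequencing for now. Run one pool through both assays and compare the 54 bp allele's frequency. Set the threshold only after validating the amplicon.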